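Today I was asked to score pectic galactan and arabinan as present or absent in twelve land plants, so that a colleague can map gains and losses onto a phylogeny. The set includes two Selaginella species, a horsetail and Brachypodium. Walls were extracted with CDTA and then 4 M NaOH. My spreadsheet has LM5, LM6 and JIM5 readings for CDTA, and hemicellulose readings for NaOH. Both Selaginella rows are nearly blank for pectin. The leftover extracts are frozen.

Any zero I enter could become an evolutionary loss on that tree, and these blanks only describe what CDTA dissolved. Spikemosses release their pectin epitopes mainly in NaOH, where nobody has looked. Galactan and arabinan can peak there in horsetail and Brachypodium too.

So I will print the frozen NaOH extracts beside the CDTA ones and probe with LM5 and LM6, starting with Selaginella and continuing through every unverified species. JIM5 goes on as well. I am tempted to skip it because alkali strips methyl esters, but it can still detect homogalacturonan after 4 M NaOH. LM19 will cover unesterified material it misses.

For each antibody I will calculate NaOH / (CDTA + NaOH), using unsaturated spots from equal starting wall mass. A clear alkali signal that fades with increasing doses of the matching enzyme, but survives buffer alone, earns a "present".

Double blanks stay unresolved until I have labeled sections and measured sugars in walls, extracts and residue. The evidence rests mostly on one spikemoss, so I will judge our two separately.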